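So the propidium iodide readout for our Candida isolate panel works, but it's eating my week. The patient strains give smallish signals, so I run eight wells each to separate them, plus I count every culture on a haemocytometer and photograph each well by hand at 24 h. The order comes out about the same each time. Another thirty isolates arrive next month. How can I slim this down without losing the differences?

Cut to three or four wells per isolate on three separate days. A stable ranking suggests you have replication to spare, and independent runs are worth more than extra wells. Check first by randomly drawing three or four wells from your existing data and seeing whether the differences you care about survive.

- Replace counting with OD600 on washed overnight yeast cultures. Calibrate against the haemocytometer for five or six varied isolates, and keep counting only the clumpy or filamentous ones.
- Try a fluorescence plate reader at about 535 nm excitation and 617 nm emission, bottom-reading several points per well in black, clear-bottomed plates. Compare one plate with your photographs, since small signals can vanish into background.
- If the reader is too insensitive, borrow an automated microscope, or take one low-power image at a fixed position per well and batch-count nuclei in Fiji.
- Pilot a higher inoculum or later reading on a weak, middling and strong isolate, as a wider signal range needs fewer wells. If you infect in DMEM and your photographs show few hyphae, include serum-free, phenol red-free RPMI-1640 in that pilot. Vaginal C. albicans isolates tend to filament better and damage epithelium more reliably in it, though other isolates may differ.

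In triplicate, the thirty newcomers fit in the inner wells of two plates per run. That leaves room on each for uninfected cells, a full-kill control, your reference strain and known high and low isolates to link old and new data. Save eight wells for close pairs that really matter.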